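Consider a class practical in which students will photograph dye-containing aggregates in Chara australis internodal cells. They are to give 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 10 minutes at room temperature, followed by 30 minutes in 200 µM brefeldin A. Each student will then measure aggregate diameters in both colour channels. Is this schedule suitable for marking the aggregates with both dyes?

The schedule is suitable. A short warm pulse causes difficulty when the objects to be scored are individual Chara endosomes. After such a pulse and an ordinary chase, upwards of 40% of those containing Alexa show no FM4-64, which can suggest sorting without demonstrating it. Co-labelling those endosomes calls for 45 minutes of loading on ice and about 40 minutes of chase at room temperature.

Here the pulse is followed by brefeldin A, and the objects are the aggregates that form during that treatment. Each pools many vesicles, and the two dyes show little mismatch in them after this very pulse. A cold load would lengthen the practical to solve a problem that these students do not face.

Have the class apply both dyes for the planned 10 minutes, transfer the cells to 200 µM brefeldin A for half an hour, and photograph both channels with consistent settings. They should then measure the diameters and report them as properties of the brefeldin-induced aggregates.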